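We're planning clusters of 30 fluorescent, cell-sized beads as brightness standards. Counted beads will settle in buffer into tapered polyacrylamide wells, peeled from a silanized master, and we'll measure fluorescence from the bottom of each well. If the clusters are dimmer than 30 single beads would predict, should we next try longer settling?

Your beads must all pass over gel that has been stripped from a solid. Stripping can leave tears, which snag particles even on a material chosen for low binding. Snagged beads would lie above the region that you measure, so you would credit a cluster with too many members and underestimate brightness per bead.

This happens to cells in demolded agarose, where tentative estimates are that 10–50% lodge on the walls, mostly for days, despite polished or coated molds. For beads in polyacrylamide it is only a suspicion, but waiting may achieve little, and 30 is an upper bound until the walls are seen to be empty.

Take stacks from rim to bottom in several wells of each cast, and repeat them the next day. Trapped beads should appear at the same spots on the walls. Subtract them from the number delivered, and label each standard with the count actually in its cluster.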